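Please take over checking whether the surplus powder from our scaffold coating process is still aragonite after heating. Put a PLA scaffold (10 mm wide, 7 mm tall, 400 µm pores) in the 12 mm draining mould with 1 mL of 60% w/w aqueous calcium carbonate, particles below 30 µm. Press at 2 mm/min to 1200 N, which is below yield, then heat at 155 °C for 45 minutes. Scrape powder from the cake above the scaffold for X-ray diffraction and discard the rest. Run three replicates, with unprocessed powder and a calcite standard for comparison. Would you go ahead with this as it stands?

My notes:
The question is whether the surplus powder stays aragonite, so I need the scraped sample to represent that surplus and the diffraction to reveal any calcite. Relative to the unprocessed reference, it will have been wetted, pressed, heated and held against PLA.

Heat alone is unlikely to do much, since dry aragonite generally needs around 400 °C to convert quickly. Water offers an easier route through dissolution and reprecipitation, but the mould drains and a cake this small should dry early in heating. If some conversion does occur while it is damp, that is a real consequence of the process and exactly what I am meant to detect. As for pressing, 1200 N over a 12 mm bore is about 11 MPa, a mild, slow compaction with little of the shear that drives phase changes during milling.

Sampling position deserves a thought. Powder inside the pores could stay wet longer and touches more polymer than the cake does, so the cake would be an imperfect proxy for the coating. But I have been asked about the surplus, and the cake is that material. Discarding the scaffold loses nothing needed here. PLA will soften at 155 °C, and some grades begin melting, but a stray fragment would give its main peaks near 17 and 19 degrees two-theta with copper radiation. Those are well away from aragonite at 26.2 and 27.2 and calcite at 29.4.

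Will there be enough to measure? A millilitre of this slurry holds close to a gram of carbonate. The scaffold's entire envelope is only about 0.55 mL, much of it polymer, so there should be ample excess. Particles below 30 µm are suitable for phase identification without hard grinding, and the unprocessed powder will expose any calcite present from the start.

I'm going ahead as written, with the three replicates and both references. I am confident the design answers the question, and I expect the powder will still be aragonite.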